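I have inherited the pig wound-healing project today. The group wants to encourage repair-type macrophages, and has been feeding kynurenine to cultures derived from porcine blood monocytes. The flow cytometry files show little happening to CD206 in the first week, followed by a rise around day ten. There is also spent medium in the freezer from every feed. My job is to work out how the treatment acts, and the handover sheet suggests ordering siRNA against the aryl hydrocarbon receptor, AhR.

Why would a ligand present from the start need ten days? My cells could be making something from it. Mouse macrophages process kynurenine into quinolinate, which raises CD206 sooner, and silencing AhR would not tell me which molecule is working.

I'll send the frozen medium for mass spectrometry and choose early and late harvests around when quinolinate appears.

The experiment I really need has six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, each alone or with the kynurenine 3-monooxygenase inhibitor UPF648. If the inhibitor disables kynurenine while quinolinate still works, the product is my mediator. I must see quinolinate fall in the inhibited kynurenine wells, since I can't assume the drug works in pig cells.

After that I can ask whether NMDA mimics quinolinate, whether an NMDA receptor antagonist stops it, and whether Foxo1 falls as PPARγ rises. That route comes mostly from mouse cells, so I'll call it proposed. If my cultures make no quinolinate, or still respond with production shut down, I'll turn to AhR and other metabolic branches.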